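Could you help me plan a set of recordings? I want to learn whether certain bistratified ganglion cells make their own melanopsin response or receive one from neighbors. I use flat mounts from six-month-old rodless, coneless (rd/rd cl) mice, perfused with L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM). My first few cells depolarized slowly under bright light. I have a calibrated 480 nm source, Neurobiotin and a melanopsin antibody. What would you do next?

Keep your present solution and proceed with the usual characterization. The deciding detail is that your animals have neither rods nor cones.

When cones are present, those three drugs can leave the OFF pathway partly active, probably because GluK1 kainate receptors are incompletely blocked. The result is a modest hyperpolarization during light, sometimes with a burst at its end, and it calls for 1 μM ACET. Not every lab finds evidence of it, and population spiking can conceal it, so check voltage before and after ACET if you ever add sighted animals. Your retinas have no photoreceptor input for light to withdraw, so you can leave that drug out.

First, dark-adapt the tissue, locate cells under infrared illumination, and let the bath equilibrate. Put Neurobiotin in the pipette and obtain a stable current-clamp baseline.

Second, give 15-second steps in ascending order from about 11 to 13.5 log photons/cm²/s. Wait for the voltage to recover fully between them.

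Third, calculate each amplitude as the lower voltage envelope in the closing five seconds minus its value before the step. Measure the decay after offset separately. Expect a melanopsin-driven response to emerge at around 12 log units, enlarge with intensity and subside over many seconds.

Fourth, fix the retina, visualize the tracer and stain for melanopsin. Fill only well-separated cells, so that you can assign coupled neighbors to the right recording.

Finally, match the anatomy to the physiology. Melanopsin in the recorded cell supports an intrinsic response. An unstained cell coupled to stained neighbors suggests a relayed one, although weak expression can escape the antibody. In either case, you can reasonably read these slow depolarizations as originating from melanopsin.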